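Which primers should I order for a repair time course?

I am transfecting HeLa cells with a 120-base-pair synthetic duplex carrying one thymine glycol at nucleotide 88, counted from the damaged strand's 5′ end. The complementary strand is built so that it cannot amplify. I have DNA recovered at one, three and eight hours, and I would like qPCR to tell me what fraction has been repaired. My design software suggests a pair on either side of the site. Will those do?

Best answer: Make the primer that binds the damaged strand end opposite nucleotide 87, with its penultimate base, an A, facing the lesion at 88. Amplify with non-proofreading Taq.

Polymerase sometimes copies through thymine glycol, so your software's pair would make unrepaired DNA look several percent repaired. Ending one base past the lesion strengthens the block, delaying damaged templates by roughly five to six cycles. Proofreading enzymes leave only about one.

Evidence for this position comes from one sequence context, so try ends opposite 89 through 86 on pure damaged and undamaged templates.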